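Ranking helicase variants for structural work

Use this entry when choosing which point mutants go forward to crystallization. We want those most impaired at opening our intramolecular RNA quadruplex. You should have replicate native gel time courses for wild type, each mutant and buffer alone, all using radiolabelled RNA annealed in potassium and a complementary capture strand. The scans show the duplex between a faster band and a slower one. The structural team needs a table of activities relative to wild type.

1. Identify both folded forms, because the slower, typically intermolecular quadruplex can supply all the duplex. Lithium annealing should weaken its band.
2. Divide each band by its lane's total RNA, so that you can see which form is consumed.
3. Rank variants by 1 − m(t)/m(0) at a shared early time, where m is the intramolecular fraction. Ranking by duplex could select mutants impaired on the wrong substrate.
4. Require wild type to lower m more than buffer does. Otherwise, there is no detectable intramolecular activity against which to rank mutants.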